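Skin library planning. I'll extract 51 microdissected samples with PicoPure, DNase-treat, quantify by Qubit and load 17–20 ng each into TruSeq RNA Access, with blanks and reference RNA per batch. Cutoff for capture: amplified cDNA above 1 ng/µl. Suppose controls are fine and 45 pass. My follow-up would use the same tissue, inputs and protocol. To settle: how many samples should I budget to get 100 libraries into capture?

Consider what a transcript goes through here. During dissection it is exposed to skin RNases, and every wait while wet and warm gives them time to cut it. Extraction buffer then inactivates those enzymes. It binds the column, sits through DNase treatment and is eluted, with a little loss at each transfer. By the time it is copied it may be in pieces, but random priming accepts fragments. It only needs to remain long enough to become amplifiable cDNA, and your pilot RNA will have made exactly the same journey.

Could it have too few companions at 17–20 ng? The kit's guidance is about 10 ng for intact RNA and 20 ng or more for degraded material, so some samples may be marginal. However, any resulting failures are already counted in your six out of 51. Low input would change the budget only if it hurt the follow-up more than the pilot, which is unlikely with the same tissue, inputs and protocol. Clean blanks also argue against background products accounting for the passes.

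Your pass rate of 45/51, about 88%, is therefore the right planning figure. It means 114 samples to get 100 libraries into capture on average, with only slightly better than even odds of reaching that target. I would budget about 120, which should yield around 106. If 100 is a hard minimum and you cannot collect more later, allow 125–130 to cover uncertainty in the pilot rate as well.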